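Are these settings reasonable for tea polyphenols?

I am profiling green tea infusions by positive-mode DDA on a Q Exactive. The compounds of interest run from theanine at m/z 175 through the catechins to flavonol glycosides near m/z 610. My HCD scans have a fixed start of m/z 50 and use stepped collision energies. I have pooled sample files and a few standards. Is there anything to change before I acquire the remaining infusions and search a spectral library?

You can keep those settings. The deciding detail is that you are using a Q Exactive, where starting at m/z 50 works for ordinary metabolite profiling and retains small diagnostic ions.

You may see different advice for the Orbitrap Fusion. There, Orbitrap HCD scans can lose much of the signal above about five times their starting mass, which hurts precursors beyond m/z 250 when the start is 50. The remedy on that instrument is to begin near 85 and acquire the smallest fragments separately. Even Fusion labs report mixed results, so anyone moving this method onto one should compare a heavy standard's fragment intensities at several starts. There is no reason to impose that ratio on your instrument.

Carry on with the usual preparation. Use your standards to confirm that the collision energies give informative spectra, for which a surviving precursor at 15–45% of the base peak is a handy guide. Then acquire the infusions, run the search, and inspect the hits in mirror plots over the range both spectra cover.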